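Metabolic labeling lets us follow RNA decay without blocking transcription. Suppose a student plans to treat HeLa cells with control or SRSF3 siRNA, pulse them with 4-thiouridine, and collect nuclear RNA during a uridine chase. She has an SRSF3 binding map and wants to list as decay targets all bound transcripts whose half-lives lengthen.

A longer half-life does not identify what the cell has lost. In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Even a bound transcript might therefore persist for lack of decay machinery. How far this affects endogenous mRNAs is unknown, so the design needs its own check.

Reserve cells from the labeling experiment and blot for SRSF3 and all three subunits, using equal protein, tubulin and a dilution series of control lysate. Measure the NEXT substrate proEXT1 by nuclear RT-qPCR, relative to GAPDH and control siRNA. Include a knockdown of the exosome subunit RRP40 to show that the assay detects impaired decay.

The usual interpretation holds if RRP40 depletion raises proEXT1 while SRSF3 depletion leaves both proEXT1 and the subunits unchanged. Otherwise, describe the list as bound transcripts stabilized by knockdown, with direct and indirect routes both open. Reserve the term "direct target" for candidates supported by an experiment that preserves NEXT.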